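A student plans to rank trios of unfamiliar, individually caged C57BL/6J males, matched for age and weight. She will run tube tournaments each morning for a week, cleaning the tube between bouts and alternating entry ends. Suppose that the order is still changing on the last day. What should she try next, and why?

A good answer notices that the competitors have no dealings outside the test. Fleeting contests may be enough to display an established relationship but too limited to forge a new one.

Here the tube probably gives too little territorial interaction, so adopting the final day's order could turn passing luck into a status label. Longer testing might work, and evidence from different laboratories is mixed, so she should check this explanation.

Stable ranks can emerge after resident-intruder encounters. She should stage six per trio, each lasting 30 to 60 minutes, with every pair meeting in both home cages. Each male's proportion of the pair's defensive time, rather than his attacks or weight, should forecast how low he ranks. She should then resume tournaments for at least seven days, looking for above-chance stability and four unchanged round robins. Some trios should continue with the tube alone for the same period, to separate territorial experience from practice.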